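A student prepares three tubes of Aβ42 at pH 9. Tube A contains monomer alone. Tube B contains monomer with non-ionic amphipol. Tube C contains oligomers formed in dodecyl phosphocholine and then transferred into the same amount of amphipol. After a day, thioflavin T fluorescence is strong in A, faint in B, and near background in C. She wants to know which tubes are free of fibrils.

The usual approach ranks fibril content by brightness, which fails when an additive keeps dye from reaching the fibrils.

Question 1. Do B and C contain the same thing?

They may be opposites. Monomer can grow abundant fibrils in amphipol with little fluorescence, possibly because polymer covers the dye's binding grooves. Oligomers assembled in detergent before trapping can stay free of fibrils. Repeating the readings would not separate these outcomes.

Question 2. What should she do next?

She should examine all three tubes at the same age by negative-stain electron microscopy. She can dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, stain with 0.75% uranyl formate, and compare several fields. She also needs a polymer-only grid, since empty particles resemble oligomers.

Question 3. What may she then conclude?

Plentiful fibrils in B would show under-reporting, without establishing equal fibril mass or the still unproven coating mechanism. Finding none in C would support suppression, but identifying its contents requires size exclusion chromatography and a fingerprint such as NMR.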